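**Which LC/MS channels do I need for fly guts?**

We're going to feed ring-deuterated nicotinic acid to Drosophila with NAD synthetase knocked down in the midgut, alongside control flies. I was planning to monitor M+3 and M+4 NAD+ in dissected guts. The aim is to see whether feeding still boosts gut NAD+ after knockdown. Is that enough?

Measure the entire NAD+ pool, and include vehicle-fed flies of both genotypes. Where the synthetase is absent, labeled nicotinic acid can raise unlabeled NAD+, which your two channels would miss. Whether a fly knockdown does this is an open question.

Acquire M+0 through M+4, correct for natural abundance and use a standard curve to get amounts per mg of gut. For each genotype, calculate fed minus vehicle means, with confidence intervals, for M+0, labeled and summed NAD+. Compare the M+0 gain with the summed gain, and report the summed gain as your boost.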